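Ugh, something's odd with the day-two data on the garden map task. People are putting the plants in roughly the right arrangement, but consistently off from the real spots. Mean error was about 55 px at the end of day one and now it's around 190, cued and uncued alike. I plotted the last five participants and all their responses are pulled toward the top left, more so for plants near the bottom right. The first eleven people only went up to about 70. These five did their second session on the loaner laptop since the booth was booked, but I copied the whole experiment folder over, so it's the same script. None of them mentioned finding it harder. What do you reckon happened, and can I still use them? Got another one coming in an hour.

My bet is that the loaner has a different resolution or display scaling, so responses and targets are in different coordinates. With the origin at the top left, shrunken coordinates give exactly that growing error toward the bottom right. The five are probably recoverable.

For the next participant, use the booth if you can. Otherwise, photograph the loaner's display settings before changing them, then match the booth's resolution and scaling. Under a dummy ID, place plants on landmarks near the corners and centre, and check the logged positions against the booth's coordinates. If they still disagree, keep those readings as a calibration and run the session, provided the map looks right and is fully reachable.

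Running that same check at the loaner's original settings separates the possibilities:

1. If the map looks right but logged values are a constant fraction of the true ones, only the coordinates changed. Divide by that fraction, separately for x and y. Expect 0.8 for 125% scaling, 0.67 for 150%, or about 0.71 for a 1366 versus 1920 pixel screen.
2. If there's also a constant shift, the window or margins moved. Subtract the offset before rescaling.
3. If the map is cropped or some spots are unreachable, the task itself changed. Look for responses piled along an edge. I'd exclude those day-two sessions, since rescaling can't recover them.

Keep the raw files, and take the correction from your calibration, because fitting it to participants' answers would also remove some real memory error. Corrected errors somewhere near 70 px, with no remaining pull to the top left, would be reassuring. Report the correction and the cueing result with and without these five. Don't use their uncorrected cued versus uncued differences, as the distortion won't cancel out.

Afterwards, have the script save positions as fractions of the map's width and height, and log the window size.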